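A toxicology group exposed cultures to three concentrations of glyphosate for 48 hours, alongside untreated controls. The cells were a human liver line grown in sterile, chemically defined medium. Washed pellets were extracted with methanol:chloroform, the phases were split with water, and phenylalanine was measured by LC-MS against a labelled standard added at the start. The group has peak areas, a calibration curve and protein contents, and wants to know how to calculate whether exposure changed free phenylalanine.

Start with what reaches the detector. If a pellet holds P moles of phenylalanine and receives S moles of labelled standard, both are recovered in the same fraction, r. With equal responses, the area ratio is R = rP/rS, so P = R × S.

This holds provided nothing creates phenylalanine during preparation. In plants that accumulate arogenate, as they can after glyphosate treatment, a water partition converts about half of that pool, A. The ratio then becomes (P + 0.5A)/S, and the standard cannot reveal the excess. Such material needs a pH 10 partition, an alkaline extract and chromatographic separation of the two compounds.

These, however, are human cells in sterile, defined medium. They have no shikimate pathway and take their phenylalanine from the medium, so A is zero with or without glyphosate. The original equation stands, and the water partition is appropriate.

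Convert each area ratio to an amount with the calibration curve, divide by protein content, and compare the doses with the controls, treating independent cultures as replicates.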